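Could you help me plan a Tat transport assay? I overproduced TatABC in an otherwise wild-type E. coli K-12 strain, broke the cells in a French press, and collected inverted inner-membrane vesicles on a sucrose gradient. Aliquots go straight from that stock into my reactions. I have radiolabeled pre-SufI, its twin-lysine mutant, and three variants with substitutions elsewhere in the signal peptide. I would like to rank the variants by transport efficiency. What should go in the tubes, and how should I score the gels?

You can run the standard protease protection assay on your vesicles as they are.

Extra preparation becomes necessary when Tat is rebuilt from a detergent extract or purified subunits. Those proteoliposomes contain too little of the glycolipid MPIase, which must be fused back in before they will transport. Your membranes have never been dissolved, so they retain their own supply. Your strain also has the biosynthetic gene cdsA under native control, allowing MPIase to rise along with TatABC.

Here is the plan.

1. Thaw the vesicles on ice and put equal amounts of membrane protein in each tube. Use one batch for the whole comparison.
2. Add matched amounts of each precursor, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system. The resident F0F1-ATPase will generate the proton motive force. Save a known fraction as the input sample.
3. Incubate for 45 minutes at 37°C.
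4. Add proteinase K to 0.5 mg/mL and digest for 20 minutes at 25°C.
5. Precipitate with trichloroacetic acid, run the samples beside their inputs on an SDS gel, and quantify the bands.
6. Divide protected signal by input signal, correcting for loading. If the input lane represents a tenth as much reaction as the digested lane, multiply its signal by ten first. Add the protected precursor and mature bands together, since a molecule can cross without being cleaved.

Run the twin-lysine mutant alongside, together with a protonophore reaction, a digestion containing detergent and, if available, vesicles from a tat deletion strain. Each should leave almost no protected protein. Do not substitute pelleting for digestion, because even the twin-lysine precursor binds membranes.

Expect only a modest fraction of the input to enter. Repeat the reactions, include an earlier time point to check that a plateau is not hiding differences, and rank the variants relative to wild-type SufI.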